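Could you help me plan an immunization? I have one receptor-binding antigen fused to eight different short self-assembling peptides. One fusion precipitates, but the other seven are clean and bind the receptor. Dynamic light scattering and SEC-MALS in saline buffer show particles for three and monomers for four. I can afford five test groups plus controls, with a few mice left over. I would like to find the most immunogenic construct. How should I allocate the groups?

Sizing data come from protein in dilute, clean buffer, and a column dilutes it further. Stable particles survive this, while reversible oligomers may not. An apparently monomeric fusion can still be much more immunogenic than unfused antigen, perhaps because it assembles in tissue or its peptide interacts with antigen-presenting cells. Your four monomers therefore remain candidates.

1. Drop the precipitating fusion and any with inadequate yield. Record sizes without setting a minimum, and keep the monomeric fractions.

2. Immobilize the receptor on a surface plasmon resonance chip. Inject each fusion and unfused antigen at 200 nM for two minutes, then follow dissociation for fifteen. Plot ln(R/R0) against time, where R is the response and R0 its value as dissociation starts. For simple binding, the slope is −koff. Run about six repeats, since differences may barely exceed scatter. A shallower slope or stronger receptor ELISA signal counts in favor, but neither is required.

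3. Use the spare mice to inject comparably dye-labeled fusion and unfused antigen into opposite footpads. Image the popliteal nodes for at least 72 hours, comparing within each mouse. A fusion that trails on the first day can lead on the third.

4. Fill the five groups using these hints, prior evidence that each peptide assembles, and variety of peptide type. Include apparent monomers. Break ties toward small or shielded scaffolds, which tend to attract fewer antibodies against themselves.

5. Immunize alongside unfused antigen with identical domain boundaries, dose and adjuvant. Measure neutralization, antigen titers and anti-scaffold titers, and choose your winner from those.

The evidence behind this is narrow. Neither dissociation nor retention is an established predictor, and there are no cutoffs, so check afterward whether either tracked your outcome. I would require particles only if your product had to be one or your epitopes depended on oligomerization.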